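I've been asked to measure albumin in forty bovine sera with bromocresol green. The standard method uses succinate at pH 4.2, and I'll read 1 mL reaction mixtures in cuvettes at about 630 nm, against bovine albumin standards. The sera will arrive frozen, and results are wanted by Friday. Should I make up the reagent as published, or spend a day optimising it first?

I'd be adopting someone else's acidity for an indicator assay, which can cost sensitivity when the recipe moves into a different format. Dried on filter paper, this dye can give a calibration two to three times steeper at pH 5 than at the conventional pH 4, and too much buffer flattens or bends the line. Nobody has settled why, but that advice concerns dried spots.

My reagent stays liquid in a cuvette, which is exactly what the method was developed for. The buffer I adjust with the meter is the medium in which the reaction happens, and experience on paper gives me no reason to alter it.

I'll make it at pH 4.2 and the published strength, run the usual reagent blank, standards and control serum, and read every cuvette at the specified time.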